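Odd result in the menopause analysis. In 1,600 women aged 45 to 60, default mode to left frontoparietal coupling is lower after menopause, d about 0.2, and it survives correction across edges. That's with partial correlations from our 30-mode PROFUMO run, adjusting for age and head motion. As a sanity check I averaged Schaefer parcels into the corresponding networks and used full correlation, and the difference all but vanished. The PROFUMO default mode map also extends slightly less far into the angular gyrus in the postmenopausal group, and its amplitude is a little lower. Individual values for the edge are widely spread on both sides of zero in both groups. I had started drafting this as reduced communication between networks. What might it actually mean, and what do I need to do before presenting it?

My best bet is a small difference in how these modes share signal with their neighbours, possibly around the angular gyrus. I would drop "reduced communication" for now. Your check doesn't refute the result, though, because it changed both the network definition and the correlation measure.

Start by computing full and partial correlations from both sets of time series, keeping the conditioning networks as comparable as possible. Then consider these explanations, likeliest first.

1. The effect depends on conditioning. If it appears only with partial correlation, the difference may involve a third network. Remove neighbouring modes from the conditioning set one at a time, especially other default mode components, and vary the regularisation.

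2. Thirty modes is too coarse. Forcing distinct subregions into one time course can probably create spurious edges that vary between people. Refit with stochastic PROFUMO at 100 to 150 modes, which tends to keep the broad networks and add their subcomponents. Check that the extra modes survive, as classic PROFUMO can empty most of them. Match modes spatially and retest, including the subcomponents' edges. If the effect moves to an angular gyrus mode, interpret it locally.

3. The difference is partly spatial. If it appears only with PROFUMO, shared angular gyrus signal may be allocated differently between groups, which fixed parcels would blur. Test the maps by permutation, add each woman's spatial overlap between the two modes as a covariate, and try time series from the network cores alone.

4. Lower amplitude is weakening the estimate. Less signal relative to noise pulls correlations towards zero. Adjust for both amplitudes and temporal SNR, remembering that attenuation shows shared variance without establishing cause.

5. Age is still confounding it. Menopause and age are tightly linked here, so use an age spline and repeat where the groups overlap, roughly 48 to 54. Check hormone therapy, surgical menopause and blood pressure too.

Look at the signed group means as well. With values straddling zero, "lower" could mean more negative rather than weaker. The spread could reflect ordinary noise or the coarse modes, and d of 0.2 implies about 92% overlap.

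Present the distributions, confidence interval, all four estimates and the refit alongside the map and amplitude findings. If the effect holds up, lower conditional coupling is a fair description. Otherwise, I'd write that "postmenopausal status was associated with small differences in default mode organisation, with coupling differences dependent on the analysis method."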